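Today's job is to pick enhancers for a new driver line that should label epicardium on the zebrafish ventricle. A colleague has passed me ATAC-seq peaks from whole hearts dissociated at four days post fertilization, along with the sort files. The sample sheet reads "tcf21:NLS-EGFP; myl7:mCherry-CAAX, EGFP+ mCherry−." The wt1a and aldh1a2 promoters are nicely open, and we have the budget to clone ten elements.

That mCherry cutoff worries me. Part of the ventricular epicardium glows weakly red in these fish, so the peaks probably over-represent the outflow tract, and I could build a driver for the wrong region. Open wt1a and aldh1a2 cannot reassure me, because both regions express them. I will first count double-positive cells by region in individual confocal slices of age-matched hearts. If they lie in the ventricular epicardium, I will request a new sort that retains them before choosing enhancers. Meanwhile, I will label these peaks as only partly representing the ventricle.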